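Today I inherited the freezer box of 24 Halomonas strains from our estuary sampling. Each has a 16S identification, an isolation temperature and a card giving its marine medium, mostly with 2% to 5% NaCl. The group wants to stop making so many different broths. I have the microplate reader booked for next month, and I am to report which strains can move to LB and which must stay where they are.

My first thought was to copy each card's NaCl level into LB. But those numbers hold for marine media, and the same strain often wants more salt in LB. I would end up listing strains as needing special broth when most of those failures could be cured with NaCl. Losing the other sea salts may be part of the cause, though the mechanism isn't established.

So my main medium will be 8% LB, however low the card reads: 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre. Our Lennox powder contributes 5 g, leaving 75 g to weigh out. Some strains will be happier with less, so I'll also make 2% LB by adding 15 g.

I'll assign each strain to 28 °C or 37 °C, whichever lies nearer its isolation temperature. Precultures go straight into the test media, with a tube of the original broth to prove the stock is alive. They get 14 days before I write "no growth", so I must start well ahead of my booking. I can't save work by choosing one strain per 16S cluster, because relatives often behave differently.

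On the reader I'll start replicates at OD600 0.05, with separate blanks for every medium and salt level, and allow two to six days to reach stationary phase. For the rate, I'll regress ln(OD600) on time over at least two exponential hours. Maximum OD600 also counts in my choice, since 8% can give denser cultures at much the same rate.

Every rescue gets a confirming subculture in the same medium, and every entry gets both base and NaCl level. Strains failing at 8% and 2% get a try at the card's value, if different, before I leave them in their old broth. I won't name a missing nutrient unless adding it restores growth. I should also warn the group that usable growth may still be weaker than before.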